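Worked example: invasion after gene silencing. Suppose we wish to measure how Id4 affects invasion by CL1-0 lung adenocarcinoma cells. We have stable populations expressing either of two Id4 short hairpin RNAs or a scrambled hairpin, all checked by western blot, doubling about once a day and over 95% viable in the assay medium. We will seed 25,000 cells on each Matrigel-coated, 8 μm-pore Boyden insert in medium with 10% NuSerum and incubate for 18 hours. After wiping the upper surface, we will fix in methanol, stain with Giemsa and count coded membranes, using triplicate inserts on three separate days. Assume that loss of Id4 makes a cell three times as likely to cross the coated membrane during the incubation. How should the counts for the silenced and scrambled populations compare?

Each silenced population should give about three times as many cells on the underside of the membrane as the scrambled control.

The count depends on the number seeded, the probability of crossing, and any division or death during the incubation. Every insert starts with 25,000 cells. If, for illustration, 1% of control cells cross, we would expect roughly 250 control cells and 750 silenced cells before allowing for division.

We might wonder whether silencing Id4 raises the count by improving growth or survival. With a doubling time of about a day, however, numbers can rise only roughly 1.7-fold in 18 hours, and that factor applies to all three populations, so it cancels in the ratio. Producing a threefold difference by growth alone would require the silenced cells to double about every eight hours. Viability above 95% likewise leaves room for a difference of only a few percent.

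We therefore average the triplicates and calculate the ratio for each day. Values near three with both hairpins indicate that Id4 restrains invasion in these cells.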